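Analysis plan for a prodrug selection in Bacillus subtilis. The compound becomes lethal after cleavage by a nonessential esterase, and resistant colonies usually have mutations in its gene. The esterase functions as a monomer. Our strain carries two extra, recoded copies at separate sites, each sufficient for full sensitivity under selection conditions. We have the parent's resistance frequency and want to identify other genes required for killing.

Extra copies can fail to mask resistance when defective subunits trap normal ones in an oligomer, especially if the drug induces the mutated locus. This esterase works alone, so losing one copy leaves the others' products active.

We will therefore use the usual calculation. With a per-copy loss frequency f, independent loss of all three occurs at roughly f³, which is negligible. We will plate independent cultures at full scale alongside the parent, retest survivors, confirm that the copies remain intact and sequence genomes to find other routes, such as impaired uptake.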